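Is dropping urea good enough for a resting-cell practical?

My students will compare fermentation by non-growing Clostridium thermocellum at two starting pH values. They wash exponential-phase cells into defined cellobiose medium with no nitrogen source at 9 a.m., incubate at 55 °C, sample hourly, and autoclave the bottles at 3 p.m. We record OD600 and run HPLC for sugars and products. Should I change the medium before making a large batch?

Your medium is fine for this. Leaving out nitrogen causes trouble when C. thermocellum has to keep fermenting for longer than a day. Activity then slows at around 24 hours and can stop with half the cellobiose remaining, possibly because some glycolytic enzymes rely on ammonium. For runs that long, you would retain urea and limit sulfur.

Your bottles are finished in six hours, well ahead of that stall. Sulfur limitation would also cost you class time, since cells double about once before they stop.

Go ahead with the urea-free batch, keep the washes anaerobic, and have students verify that OD stays about level while products accumulate. Include a bottle without sugar at each pH to show what comes from stored glycogen.

For the calculations, take the moles of cellobiose that disappeared and deduct half the moles of glucose that appeared. Product divided by that amount is the yield. Product formed per liter, divided by biomass concentration and elapsed time, is the specific rate. Compare the two pH treatments over the same hours.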